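Damage can remove the feature used to select objects for counting. In mouse brain, some deposits of fluorescently tagged synuclein lack the usual phosphate marker, and these often occupy dying cells. Insisting on that marker conceals part of the death, so deposits are better identified by shape.

In cultured axons, an actin-stabilising drug preserves the regular spectrin scaffold in most places but empties some stretches of spectrin. Choosing regions by spectrin staining exaggerates protection. Both effects are unexplained, but in each the selection rule excludes the worst affected material.

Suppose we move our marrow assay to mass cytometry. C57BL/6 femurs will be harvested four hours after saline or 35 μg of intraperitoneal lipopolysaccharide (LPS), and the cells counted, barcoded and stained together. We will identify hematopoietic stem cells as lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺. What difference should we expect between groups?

Again, inclusion depends on a molecule that affected cells may lack. CD201 occupies the position of phosphate or spectrin, and metal tags cannot detect protein that is gone. Expect false depletion. By fluorescence cytometry, CD201 drops markedly at four hours while conventional counts appear stable. Shape cannot identify these cells, so proceed as follows.

1. Gate live single cells in both groups as lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺.
2. Multiply their fraction of live cells by live cells per femur.
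3. Report CD201 intensity and positive fraction separately.
4. Validate the new panel against bead-based flow counts, which should also show a steady total with fewer CD201⁺ cells.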